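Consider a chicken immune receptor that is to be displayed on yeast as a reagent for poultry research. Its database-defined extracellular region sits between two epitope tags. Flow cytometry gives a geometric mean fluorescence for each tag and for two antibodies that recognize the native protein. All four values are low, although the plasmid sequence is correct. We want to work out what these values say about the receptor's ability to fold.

Above background, tag signal scales with surface copies, N, and antibody signal with N times the folded fraction, f. Annotated ectodomains can include hydrophobic membrane-proximal residues that, like native signal peptides, can sharply lower N and apparently f. One construct therefore cannot isolate the domain's own stability. Build a version lacking such segments, preserving the fold and epitopes, and divide untrimmed by trimmed signals across three inductions. Tag ratios estimate the change in N, and antibody ratios divided by tag ratios estimate the change in f. Evidence comes from one protein, so test yours.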